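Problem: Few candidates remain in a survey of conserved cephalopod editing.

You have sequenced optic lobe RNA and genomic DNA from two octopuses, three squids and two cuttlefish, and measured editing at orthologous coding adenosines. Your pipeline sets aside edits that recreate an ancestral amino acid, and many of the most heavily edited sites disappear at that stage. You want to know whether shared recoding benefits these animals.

Cause: The filter treats restoration as proof of compensation. Ancestry shows only that G was once tolerated, which useful editing also requires. The retained sites may themselves now prefer G.

Remedy: Put all sites back and test the null hypothesis that each prefers either A or G.

1. Choose one ancestor-to-descendant path. Call ancestral editing from two other species, at least one descending from that ancestor, and average their levels. Exclude the tested species from conservation filtering too, because substitution to G erases editing and lowers conservation.

2. Count nonsynonymous and synonymous ancestral sites edited above 10% (N, S) and below 5% (Nw, Sw).

3. Assume weak sites prefer A and stronger unwanted editing is purged at least as efficiently. At most NA = S × Nw/Sw strong sites then prefer A, and at least NG = N − NA prefer G.

4. Measure the path's background nonsynonymous and synonymous A-to-G rates, RN and RS, at ancestral adenosines retained in two other species.

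5. Compare substitutions at strong recoding sites with the minimum expectation, NA × RN + NG × RS.

6. Simulate repeatedly, drawing every editing and substitution rate from a normal distribution with binomial variance, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below your count.

7. Estimate the adaptive fraction by removing a never-substituting share of N until the simulated median matches your count.

Checks: Labs disagree, for unresolved reasons, on whether ancient coleoid recoding sites become G less or more often than synonymous edited sites. Change species sampling and the ancestral editing rule one at a time. Try other trees and thresholds. Since edited genes may evolve slowly, recompute backgrounds within them, over 200 bases from recoding sites.

Limits: Overlapping paths are not independent, and short branches or small sets lack power. A deficit supports adaptation among shared, strongly edited sites without identifying individual ones.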